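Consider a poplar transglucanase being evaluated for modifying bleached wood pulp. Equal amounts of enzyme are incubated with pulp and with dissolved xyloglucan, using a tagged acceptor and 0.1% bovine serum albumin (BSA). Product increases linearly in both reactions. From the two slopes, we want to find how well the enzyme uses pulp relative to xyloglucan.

In a simple model, the soluble rate is sE, where E is active enzyme and s is its activity per unit. The pulp rate is cEf, where c is the corresponding unhindered activity and f is the fraction left after sticking to fibres restricts movement. The measured ratio is therefore (c/s)f. A small, constant f lowers it without bending either time course.

Blocking the fibres should raise f alone, whereas stabilisation raises E in both reactions. Hence, assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, keeping 20 µl per 20 mg of pulp.

Blocking should also make enzyme recoverable. At each dose, incubate enzyme on humid pulp overnight without acceptor, elute in buffer for about six hours, and assay on xyloglucan. Recovery equals eluted activity divided by identically processed, pulp-free activity.

Compare donors at the lowest dose that nearly maximises the pulp rate, and report it. Roughly 3% may suffice, but both dose and model rest on limited evidence. Because c includes accessibility, even a stable ratio is not intrinsic specificity.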